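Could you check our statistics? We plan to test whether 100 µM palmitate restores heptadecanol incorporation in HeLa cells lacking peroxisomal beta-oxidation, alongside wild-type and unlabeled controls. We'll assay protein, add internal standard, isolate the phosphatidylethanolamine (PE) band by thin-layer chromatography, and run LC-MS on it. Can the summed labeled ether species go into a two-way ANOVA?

Palmitate might leave fewer cells per dish, but your protein assay lets you correct for that.

I did pause over the summing, since a pooled figure can misdescribe unlike members. In averaged chromatin profiles of unstable yeast transcripts, a dip belonging to a possibly misclassified minority passes for a mild trait of them all.

That kind of error requires a subgroup that behaves differently. With palmitate it is ether phosphatidylcholine, whose labeling falls in wild type and stays unchanged in the mutant while PE recovers. Your chromatography leaves that class behind, and the labeled ether PE species should move together.

So use the sum. Normalize to standard and protein, subtract the unlabeled background, and fit genotype, palmitate and their interaction as planned.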